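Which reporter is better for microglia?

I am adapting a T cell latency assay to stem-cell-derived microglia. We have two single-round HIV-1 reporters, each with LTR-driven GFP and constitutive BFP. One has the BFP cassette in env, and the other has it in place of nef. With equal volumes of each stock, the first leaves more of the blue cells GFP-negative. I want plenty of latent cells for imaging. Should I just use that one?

I would start with the nef replacement. Your env cassette sits between the coding exons of tat and rev, and an insert there can sharply reduce both products. You could end up imaging cells that are dark because the vector is defective. Putting the cassette after the second exons is usually worth giving up Nef.

Equal volumes also make an unfair comparison. A weaker stock gives a larger silent share, probably because fewer cells receive several proviruses contributing Tat. Run dilutions of each, divide double positives by all blue cells, and plot that against the percentage of blue cells. Judge the reporters at the same percentage.

Next, transfect both plasmids and their parent, and quantify spliced tat/rev RNA normalized to gag. Try supplying Tat separately to infected cells, too. If RNA is low, and extra Tat turns cells green while flattening the dose curve, suspect the construct.

Do run those controls. Not every lab sees this effect, and the latency evidence comes from a few reporters in T cells, so microglia could behave differently.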